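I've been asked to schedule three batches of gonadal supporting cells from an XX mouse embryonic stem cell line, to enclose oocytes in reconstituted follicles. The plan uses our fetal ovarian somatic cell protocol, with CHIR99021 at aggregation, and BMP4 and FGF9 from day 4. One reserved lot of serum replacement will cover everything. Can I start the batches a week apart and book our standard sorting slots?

Lot changes could make staggered batches differ, but the single reserved lot removes that worry. What makes me pause is the strong early stimulus, since such a signal may go on shaping fate after it is washed out. That is possibly why this protocol gives ovarian cells even from XY lines. Anyone wanting Sertoli-like cells has to add 20 μM IWR1 on day 4, retaining 20 ng/mL BMP4 and 2 ng/mL FGF9, and wait until about day 8.

My cells are for follicles, though. Foxl2-high ovarian cells are exactly what I need, and the unmodified recipe makes them. I'll use the normal day 4 medium with no WNT inhibitor, start the batches a week apart, and book the usual slots.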